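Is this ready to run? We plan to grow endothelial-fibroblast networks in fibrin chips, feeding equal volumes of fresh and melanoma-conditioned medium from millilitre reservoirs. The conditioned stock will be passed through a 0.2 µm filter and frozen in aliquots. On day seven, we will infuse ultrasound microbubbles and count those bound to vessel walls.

**Best answer:** Stray melanoma cells are the usual concern, but your filter removes them.

I'd question committing to one high setting without trying a gentler one, because many processes improve with drive only up to a point. Even root ground in a magnetic mill can come out coarser at full speed, possibly because the blows are cut short.

Your speed dial is the conditioned fraction. With colorectal medium, half or more strengthens tumour markers but contorts vessels until perfusion is undependable. For melanoma that is only a suspicion, but inaccessible vessels would make your bubbles look like poor binders.

Run a pilot first, comparing your mixture with one-third and one-quarter from 48 hours. One-third is the best starting bet, with supplemental VEGF and FGF stopped at 24 hours to match the schedule where it works. Include continued supplementation, which some labs use successfully for unconditioned networks. Keep a condition that gives tortuous vessels and dependable passage of 70 kDa dextran on day seven.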